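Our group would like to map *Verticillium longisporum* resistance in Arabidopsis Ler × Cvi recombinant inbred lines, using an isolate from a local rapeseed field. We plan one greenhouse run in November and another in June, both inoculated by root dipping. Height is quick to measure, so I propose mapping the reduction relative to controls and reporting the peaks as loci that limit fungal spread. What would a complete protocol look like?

You will need to measure fungal spread itself before describing peaks that way. In Bur × Ler families in winter or spring, the more colonised tend to be less stunted, and colonisation and inoculated height map to different places. Slow families are both less colonised and more stunted, which is the probable connection. Nobody can yet say whether your cross and isolate will do the same, so follow these steps in both seasons.

1. Grow about 30 inoculated and 15 mock plants per line.
2. When the first siliques mature, put shoot tips on agar and record the percentage with fungal outgrowth.
3. Record days to maturity in the mocks, and calculate relative height as inoculated divided by mock height.
4. Correlate relative height with colonisation. A useful proxy needs a strongly negative value.
5. Multiply the correlation of relative height with maturity time by that of colonisation with maturity time. Two negative values predict a positive association, even with separate loci.
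6. Bootstrap the partial correlation between relative height and colonisation, adjusting for maturity and resampling whole lines. If nothing remains, compare lines within maturity groups. If something does, look for linkage or another common cause.
7. Map the three traits separately. Keep the unadjusted colonisation map, because adjusting can conceal resistance loci linked to development genes. Include the *erecta* dwarfs here, as the strongest colonisation locus in Bur × Ler lies near that gene.
8. If relative height yields no loci, map absolute inoculated height without the dwarfs, and confirm that those peaks are absent in mocks. This finds infection-specific loci in Bur × Ler, though their strength varies greatly between trials.

Use height as a stand-in only for a season in which stunting rises strongly with colonisation. Otherwise, report height peaks as growth responses and take your fungal-spread loci from the plating map.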